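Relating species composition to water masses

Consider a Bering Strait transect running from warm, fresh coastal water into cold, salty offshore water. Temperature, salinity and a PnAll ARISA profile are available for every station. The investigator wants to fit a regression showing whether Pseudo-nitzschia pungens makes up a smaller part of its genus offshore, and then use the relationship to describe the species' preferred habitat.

Most analysts would divide the P. pungens peak by all in-range signal and regress that on temperature. This can manufacture a habitat preference. The primers also amplify Fragilariopsis oceanica, which favors cold, salty water. When it supplies a fraction f of the signal, true proportions are multiplied by 1 − f. A constant 60% share would appear to drop to 30% wherever f reached one half.

The response variable must therefore be built from identified peaks. Calibrate sizes to 1 bp against sequenced products and match them to a regionally verified list. Set aside F. oceanica at 190 bp, along with unidentified peaks, whose genus is uncertain. Divide the 142 bp P. pungens signal by the summed signal of confirmed Pseudo-nitzschia. Omit stations without confirmed targets, where the proportion is undefined.

Fit the regression, then refit with unidentified peaks in the denominator, sequencing any that change the inference. Plot both excluded categories separately as shares of total signal. The response measures ITS1 copies and has not been validated against cell counts, so claims about cells need independent counts.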